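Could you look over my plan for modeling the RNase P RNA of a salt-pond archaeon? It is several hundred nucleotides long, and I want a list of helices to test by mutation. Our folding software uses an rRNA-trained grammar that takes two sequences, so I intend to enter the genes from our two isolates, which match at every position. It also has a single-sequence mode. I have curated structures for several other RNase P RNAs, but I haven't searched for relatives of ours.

Search for relatives first, and use one at 55–80% identity if you can. Your two isolates supply the same sequence twice. With short RNAs such as tRNA, that input makes an rRNA-trained pair grammar predict extra pairs without recovering more true ones. Whether an RNA as long as yours suffers likewise is unsettled, so test it before spending mutants on such a prediction.

1. Use single-sequence and pair grammars trained on the same structures.
2. Fold each curated RNA alone and then against itself, scoring just one copy.
3. Pool the counts. Sensitivity is correct pairs over reference pairs, and positive predictive value (PPV) is correct pairs over predicted pairs.
4. Bootstrap both measures by resampling the RNAs.

A fall in PPV alone means that your model overcalls and you should avoid identical partners. If neither falls, there is no sign of the bias and you can proceed. A sharp fall in sensitivity calls for inspecting the implementation.

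For the helix list itself, use the diverged relative, or use single-sequence mode if the matching isolate is all you have.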